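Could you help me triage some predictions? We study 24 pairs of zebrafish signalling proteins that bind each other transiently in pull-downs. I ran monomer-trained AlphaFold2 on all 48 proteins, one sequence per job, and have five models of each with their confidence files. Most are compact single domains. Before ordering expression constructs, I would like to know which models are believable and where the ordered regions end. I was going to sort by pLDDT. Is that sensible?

When monomer-trained AlphaFold2 docks two proteins wrongly, it usually still folds each chain well. Whole-model pLDDT therefore says little about docking. For two-chain models, interface energy after constrained relaxation tends to separate near-native from wrong poses better than even interface pLDDT or pTM, although results differ between labs and need checking on solved complexes.

You ran one sequence per job, so your models contain no docked pose and no interface between chains to score. You are asking about local folding, which is what pLDDT estimates. Go ahead as you intended.

1. Sort each protein's five models by mean pLDDT and take the highest. The values for individual residues are in the B-factor column of the coordinate file.
2. Plot pLDDT along the sequence, since a floppy tail can lower the mean of an excellent domain. Read values above 90 as very confident and 70 to 90 as a generally reliable backbone. Be cautious between 50 and 70, and do not interpret coordinates below 50.
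3. Superpose the five models and confirm that their confident regions agree.
4. For any protein with several domains, inspect the predicted aligned error plot. Each domain can be confident while their relative placement remains uncertain.
5. Put construct boundaries a few residues outside the confident region, without cutting a helix or strand. Before removing a low-confidence tail, check whether it carries a conserved or known binding motif, because transient interactions often use these.
6. Compare the boundaries with any solved homologues, then test expression and solubility on a small scale. Repeat the pull-down with the trimmed proteins to confirm that they still bind.

You need no Rosetta calculation to place this order.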